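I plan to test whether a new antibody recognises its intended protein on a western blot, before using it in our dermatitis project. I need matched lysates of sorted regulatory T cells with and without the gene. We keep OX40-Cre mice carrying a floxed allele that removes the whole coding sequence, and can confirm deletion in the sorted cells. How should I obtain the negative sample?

**Best answer:** Relying on one driver can mislead when unintended cells meet the same criterion and influence the result. Listeria typing has a similar logical weakness, since strains of different serotypes can give identical PCR bands. OX40-Cre does recombine in epidermis and hair follicles, which is why skin phenotypes call for chimeras or T cell transfer.

But your question is only whether a band disappears from cells lacking the gene. Deletion in keratinocytes can't put the protein back into those cells. Sort regulatory T cells straight from ordinary Cre-positive flox/flox mice and Cre-negative littermates, confirm deletion as planned, and load equal protein. A specific band should vanish from the knockout lane.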